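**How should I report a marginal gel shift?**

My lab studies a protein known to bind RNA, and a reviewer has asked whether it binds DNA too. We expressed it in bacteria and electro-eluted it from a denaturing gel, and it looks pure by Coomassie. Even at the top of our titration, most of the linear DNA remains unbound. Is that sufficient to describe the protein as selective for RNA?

**Best answer**

A gel like yours can originate in the expression culture, where the protein picks up bacterial nucleic acids. Some can remain through boiling in SDS, electrophoresis and elution, and Coomassie won't reveal them. The RNA can weaken your shift, probably by covering the binding surface, while the DNA can imitate one. What you need most is a comparison with and without that RNA.

1. Find out what is there. Give three 500 ng samples buffer, 2 units of DNase I, or 0.5 units of RNase A plus 20 units of T1. After 30 minutes at 37°C, see which bands each enzyme removes on stained 1% agarose.

2. Divide one stock, predigesting part with the lowest effective RNase dose and mock-incubating a matching part. Ages must match because RNA can decay within days in the fridge. Skip DNase, which would attack your probe, and save some RNase-free protein for RNA-binding controls.

3. Verify the digestion. The protein must remain soluble, show no RNA on a gel, and have an A260/280 near 0.5–0.7 once fragments are removed. If it precipitates or RNA lingers, try anion exchange or on-column 4–8 M urea washes with refolding. Both can remove most RNA, though their effect on DNA binding is untested.

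4. Titrate the portions together, starting with 0.1–0.8 µg protein and 10–15 ng DNA for 30 minutes at 37°C. Adjust to span the shift.

5. Load probe alone and probe with each RNase concentration carried over, as RNase A can bind DNA.

6. Load both portions without probe, because host DNA can run more slowly after RNase treatment.

Call it binding if free probe declines with dose, the new band requires probe, and RNase alone does nothing. Support for this masking effect is narrow and qualitative, so your comparison must decide. A positive would establish neither sequence specificity nor binding in cells.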